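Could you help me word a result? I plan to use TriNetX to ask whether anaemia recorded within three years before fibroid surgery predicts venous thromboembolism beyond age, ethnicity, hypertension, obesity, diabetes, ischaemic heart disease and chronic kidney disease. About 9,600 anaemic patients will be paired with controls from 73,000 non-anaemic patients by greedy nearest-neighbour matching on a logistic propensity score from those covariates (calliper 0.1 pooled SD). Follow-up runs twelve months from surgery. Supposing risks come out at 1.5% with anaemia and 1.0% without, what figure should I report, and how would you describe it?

The natural figure is a risk ratio of 1.5, alongside an absolute difference of 0.5 percentage points, or about one extra thromboembolism per 200 anaemic patients. With 9,600 pairs, you would have about 144 versus 96 events, giving a rough 95% confidence interval of 1.2 to 1.9.

That reading could fail if matching on one score left the cohorts unequal in an individual factor, such as obesity. Paired patients can indeed differ, but across thousands of pairs those differences largely cancel, and with over seven candidates per patient and a tight calliper, close matches should be plentiful. Even a leftover two-point excess in a factor that doubles risk would raise the ratio by only about 2%, against the 50% you are supposing. Your usual table of standardised differences will document the balance.

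The ratio of 1.5 therefore holds, and I would write: "After matching for age, ethnicity and five comorbidities, preoperative anaemia was associated with a 50% higher twelve-month risk of venous thromboembolism (1.5% versus 1.0%; risk ratio 1.5)."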